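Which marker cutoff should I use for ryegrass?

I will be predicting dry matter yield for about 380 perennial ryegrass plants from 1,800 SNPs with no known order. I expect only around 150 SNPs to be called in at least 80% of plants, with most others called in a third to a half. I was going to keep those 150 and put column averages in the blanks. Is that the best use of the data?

I would try keeping everything up to 70% missing. In cereals that nearly always beats cutting down to so few markers, and random forest imputation gains most over averages when gaps are heavy. That is also when it looks worst at recovering hidden calls, so don't reject it for a dismal R². These findings come from wheat, barley and maize, which makes them a reason to run a check in ryegrass.

Leave yield out and initialize the blanks with averages. Taking SNPs in order of increasing missingness, train a 100-tree regression forest on each one's known calls, with the remaining SNPs as predictors. Replace its blanks with the trees' average, decimals included. Sweep through up to ten times. Once sum((new − old)²)/sum(new²) goes up, stop and use the sweep before.

Now compare ridge regression accuracy against the same markers filled with averages, sharing folds across repeated cross-validation. Go with the forest if it improves dry matter prediction by more than the repeats vary.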